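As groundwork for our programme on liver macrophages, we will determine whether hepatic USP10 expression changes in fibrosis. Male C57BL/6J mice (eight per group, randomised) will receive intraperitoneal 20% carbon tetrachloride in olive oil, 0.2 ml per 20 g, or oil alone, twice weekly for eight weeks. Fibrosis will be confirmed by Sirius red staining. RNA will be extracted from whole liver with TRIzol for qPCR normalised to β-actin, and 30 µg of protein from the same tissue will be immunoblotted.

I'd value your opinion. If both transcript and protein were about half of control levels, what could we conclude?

Let's start with what goes into the tube. Most whole-liver RNA and protein comes from hepatocytes, so macrophage USP10 could rise, fall or stay put underneath a halved total. That would matter if we were claiming a change in macrophages, but our question is whether hepatic expression changes, and whole liver is the right sample for that. Could incoming cells and scar simply dilute the signal? Even if they contained no USP10, they would have to supply about half the extracted RNA and protein. That is more than we would expect here, particularly as cross-linked collagen extracts poorly, although dilution may contribute.

Then we look at the denominator. β-actin can rise as stellate cells activate and leukocytes arrive, and a doubling would by itself halve our normalised transcript value. So the exact qPCR ratio deserves some caution. But we load the blot by protein mass, and a band half as strong from the same 30 µg cannot be explained by actin rising. Quantifying against a total-protein stain and looking at actin Ct values at equal RNA input keeps that distinction clear. Agreement on that basis makes a normalisation artefact unlikely.

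Finally, each carbon tetrachloride dose causes fresh injury, so we are sampling fibrosis together with the damage that produces it. Harvesting a few days after the last injection reduces the acute component. This affects how we explain a decrease, while the comparison with oil-treated mice remains valid.

With fibrosis confirmed by Sirius red, we could conclude that hepatic USP10 transcript and protein are reduced to about half in carbon tetrachloride-induced fibrosis in these male mice. That is sound groundwork. Which cells account for the fall, and whether it contributes to fibrosis, are the next questions, and we would begin with sorted macrophages and hepatocytes or USP10 co-staining with F4/80.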